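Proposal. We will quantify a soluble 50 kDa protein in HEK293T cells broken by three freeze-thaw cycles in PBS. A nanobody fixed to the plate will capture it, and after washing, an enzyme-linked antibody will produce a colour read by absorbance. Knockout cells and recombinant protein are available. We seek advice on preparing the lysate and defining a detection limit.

Review. A nanobody assay in crude extract raises the question of whether other contents also feed the signal. Where they do, samples rich in those contents appear rich in target.

That is a real difficulty when a long-lifetime nanobody probe is read by anisotropy in such lysate. Dissolved DNA and RNA outlast the spin and raise the reading, probably by slowing rotation through viscosity, so they must be digested first. But this requires a signal that depends on tumbling. The applicants measure coloured product after the lysate has been washed away, and rotation doesn't enter into it.

Ordinary preparation will do, without nuclease. Spin at 20,000 × g for 20 minutes at 4 °C and load the supernatant. Calibrate with recombinant protein in knockout lysate, and define the limit as 3.3 blank standard deviations divided by the slope.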